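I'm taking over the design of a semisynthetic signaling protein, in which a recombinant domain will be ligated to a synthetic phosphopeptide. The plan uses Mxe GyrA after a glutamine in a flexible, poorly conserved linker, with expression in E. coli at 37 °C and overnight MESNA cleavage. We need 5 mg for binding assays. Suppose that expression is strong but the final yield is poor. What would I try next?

My reflex would be to make cleavage easier still. But this junction was already picked for its willingness to break, and it is just as willing before I'm ready. When material is escaping through an early side reaction, pushing reactivity higher won't bring it back.

Swapping glutamine for lysine or arginine could therefore waste a round of cloning, since all three can lose 40–50% to hydrolysis before harvest. Glutamine thioesters may ligate badly as well, though little evidence bears on that. After several such failures I might wrongly write off the linker. Cooling to 18 °C can bring the early loss to about 10%, but at a substantial cost in expression.

So my next construct would end in glycine, the residue I've been taught to avoid. With this intein it can stay more than about 90% intact and still give ample thioester. The record across labs is uneven, so I'd compare it directly with glutamine, inducing for six hours at 25 °C and reading the mass-corrected fusion and free intein bands on a thiol-free gel.

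I'd cleave on chitin using 200 mM MESNA in well-buffered HEPES at pH 7.4, allowing at least 12 hours at room temperature, and look for the 124 Da addition. Then I'd ligate both versions at the same concentration, as close to 1 mM as they tolerate, and confirm that the glycine product still functions.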